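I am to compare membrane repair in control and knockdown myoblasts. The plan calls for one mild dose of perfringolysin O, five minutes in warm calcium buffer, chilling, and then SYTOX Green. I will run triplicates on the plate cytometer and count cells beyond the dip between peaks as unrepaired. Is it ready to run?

Dye entering cells that later reseal is the obvious worry, but staining follows recovery. What bothers me is that a cell must fail badly to count at all. Rules modelled on clear-cut cases lose the imperfect ones. In maize, demanding a fertility mutation in every fertile descendant can eliminate the right gene, because a few plants carry different mutations.

My imperfect cases would be slightly leaky myoblasts, scored as healed, so I could wrongly clear the knockdown. This can happen in fibroblasts with streptolysin O and propidium iodide, though labs disagree. With my reagents it's only a suspicion.

I'll pilot a dose series with one to two minutes of repair alongside five, since gentle wounds and long recovery may hide slowness. I'll confirm equal wounding without calcium, gate at the no-toxin peak's upper edge, and check overlays for shifted dim peaks or intermediate cells.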